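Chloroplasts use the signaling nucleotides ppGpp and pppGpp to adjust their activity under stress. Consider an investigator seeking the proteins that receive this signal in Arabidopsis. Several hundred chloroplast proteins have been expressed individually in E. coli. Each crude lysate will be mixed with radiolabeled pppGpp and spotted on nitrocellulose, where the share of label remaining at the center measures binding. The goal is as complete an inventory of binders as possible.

Most investigators would screen once and challenge only the hits with GTP. However, GTP-binding proteins in lysates also capture pppGpp, so selective binders can fall below the cutoff and never be retested. Instead, screen the entire collection both with and without 100 µM unlabeled GTP. Competition should reduce the background, while the untreated pass retains targets that bind both nucleotides. Advance wells more than 2.5 standard deviations above their plate mean in either condition, scored separately. The gain is not well established, so first check that GTP lowers empty-vector signal while sparing a known selective binder.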